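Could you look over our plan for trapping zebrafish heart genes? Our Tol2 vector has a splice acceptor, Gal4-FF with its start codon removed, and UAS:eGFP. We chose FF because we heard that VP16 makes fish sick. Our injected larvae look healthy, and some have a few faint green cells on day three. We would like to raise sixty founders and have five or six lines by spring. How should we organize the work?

Before raising anything, rebuild with Gal4-VP16. Without a start codon, Gal4-FF is made only as a fusion, probably too weak to detect, and sixty founders could give you nothing. The toxicity of overexpressed VP16 has not been evident in these fusions.

The evidence covers just one backbone, so compare yours side by side. Inject 25 pg of each plasmid, with and without 25 pg of transposase mRNA, and image identically on day three. Look for dark controls and 20–30% bright larvae with transposase. If FF is dimmer, abandon it, and raise the brightest 20–30% of the VP16 larvae.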